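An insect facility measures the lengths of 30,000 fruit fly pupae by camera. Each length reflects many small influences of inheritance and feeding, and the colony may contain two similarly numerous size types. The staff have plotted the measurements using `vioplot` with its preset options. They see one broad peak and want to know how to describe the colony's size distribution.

The right procedure follows from how lengths become a curve.

1. Many small additive influences make each type roughly Gaussian. Give both types spread σ and equal abundance, and place their means at −d/2 and +d/2.

2. A Gaussian smoother replaces each observation with a bell of standard deviation h. Variances add, so each type is drawn with variance s² = σ² + h².

3. The expected curve is therefore proportional to exp[−(x − d/2)²/(2s²)] + exp[−(x + d/2)²/(2s²)].

4. Its second derivative at the midpoint has the sign of d²/(4s²) − 1. A valley requires this to be positive, giving d > 2√(σ² + h²).

5. With no smoothing, two peaks exist whenever d > 2σ. Between these limits, real peaks vanish from the drawing. At d = 2.5σ, an h of 0.75σ is enough.

6. At a given h, extra pupae reduce noise without restoring the valley. Nor can h be assumed from a textbook rule, since implementations differ. Default `vioplot` can lose a separation of about 2.5σ at this sample size, so its single peak cannot establish unimodality.

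7. We therefore need a check without h. Run `diptest::dip.test(x)`, which measures how far the empirical cumulative distribution lies from the closest unimodal one. A small p-value argues against one mode. Avoid heavily rounded lengths, whose ties create artificial steps.

8. To locate the peaks, use `DataVisualizations::MDplot`. To approximate it, set r to the 20th percentile of pairwise distances, count observations within r of each position, and plot count/(2nr) across the observed range, where n is the number of pupae. Confirm features in a fine histogram, because this estimate can exaggerate them.

9. These checks also have limits. Simulate 30,000 lengths from one type and from two types 2σ to 3σ apart, about 100 times per setting. Report a negative finding as "no evidence of multimodality", with the functions and detectable separation. By step 5, one mode never proves one type.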